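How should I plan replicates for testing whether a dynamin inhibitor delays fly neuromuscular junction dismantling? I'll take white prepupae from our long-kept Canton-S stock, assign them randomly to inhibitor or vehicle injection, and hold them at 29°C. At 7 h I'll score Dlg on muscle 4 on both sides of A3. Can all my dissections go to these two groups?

With an old laboratory line, ask whether its own traits could masquerade as the treatment. That happens in the genetic version of your experiment, where repo-GAL4 alone can leave 50-70% of junctions standing and UAS-only controls miss it. That design needs a driver-only cross from the start.

The false effect depends on one group inheriting something that the other lacks. You have no driver, and both groups are drawn at random from one stock, so ancestry can't systematically separate them.

So yes, split the animals equally, run both treatments on each of several days, and report the difference in arrest with an interval that allows for two junctions sharing an animal.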